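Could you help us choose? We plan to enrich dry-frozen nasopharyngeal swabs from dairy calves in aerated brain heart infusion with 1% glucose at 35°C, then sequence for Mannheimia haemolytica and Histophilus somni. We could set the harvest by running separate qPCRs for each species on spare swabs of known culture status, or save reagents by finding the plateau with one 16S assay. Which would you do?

The cheaper option lets one measurement set the clock for organisms that may move at different speeds. Whenever the quickest responders fix the sampling time, anything delayed looks feeble, because a single reading can't tell "not yet" from "never".

Fly neurobiologists meet this when they stimulate brains with potassium chloride. For unknown reasons, genes switch on later than after light-triggered firing, so the customary one-hour harvest makes a working stimulus look poor.

Your 16S curve will follow the dominant bacteria and flatten at about 10 hours. That suits M. haemolytica, which levels off around 8, but H. somni peaks near 14. You would catch it low, and its reputation for needing CO₂ and supplements would offer a convincing, mistaken explanation. It can in fact be enriched from such swabs in your broth.

So pay for the separate assays. Incubate positive and negative swabs individually in 14 mL, and pellet 1 mL at zero and at 8, 10, 12, 14 and 16 hours. Plot the culture-positive swabs on their own, since pooling can bury an uncommon target's rise. Take the hour at which both species are jointly highest. Fourteen is the likely answer, but the evidence is thin enough that your own curves should decide.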